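# Setting the T1 cutoff for dense emulsions

When modeling neighbor exchanges (T1 events) in slowly sheared emulsions, people usually follow Princen's rule: a contact shrinks until the water-filled junctions at its ends touch. Yet in movies at 20 frames per second, the last frame before a T1 still shows a flat contact separating the junctions, even without adhesion. In the next frame, the contact is gone. The evidence for early triggering is unquantified snapshots and an indirect model fit.

This holds for dense, confined monolayers of polydisperse oil droplets under slow oscillatory shear, at packing fractions of about 0.97–0.99. It isn't established for wetter emulsions, three-dimensional packings, foams or tissues. Princen's rule remains the right baseline for ideal, ordered, monodisperse, nonadhesive packings.

One guess is that an instability or friction collapses contacts early. Alternatively, flow or nearby rearrangements could bring the junctions together between frames. Whichever is right, calibrate your model against yielding.

1. Measure the packing fraction φ in each movie. Denser emulsions need more droplet elongation to yield, and nonadhesive, adhesive and mixed emulsions follow nearly the same curve. Mixtures of adhesive and nonadhesive droplets also compact over successive shear cycles.

2. To quantify yielding, start with the reversible fraction, the share of shear taken up by droplet shape change. Track droplets in quasistatic flow, plot this fraction against elongation along the shear direction, and read the yield elongation where it equals 0.5. The method is working if this curve and the measured velocities reproduce the observed droplet shapes.

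3. Fit α in the vertex model cutoff ℓ = α√((1−φ)/ρ), where ℓ is the distance between junction centers and ρ is the number of droplets per unit area. The classical α ≈ 2 captures the trend of yield elongation with packing but misses the values. Fitting matches them better, and you should expect about twice the classical α. The fit can absorb other model errors, and its accuracy on separate data isn't established. Stay below ℓ√ρ = 0.3, where simulations start failing. That means φ above roughly 0.98 with the classical α or, by calculation, 0.995 with doubled α.

Before treating any cutoff as a physical threshold, measure the last-frame flat contact length relative to junction width for a few dozen T1s. Repeat at a much higher frame rate, then at slower flow, locating where rapid collapse begins.

If collapse begins before the junctions touch, use their center-to-center distance at onset as the physical threshold for that speed. If they touch first at your working speed, keep Princen's rule as the physical criterion and treat your fitted α as a model calibration.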